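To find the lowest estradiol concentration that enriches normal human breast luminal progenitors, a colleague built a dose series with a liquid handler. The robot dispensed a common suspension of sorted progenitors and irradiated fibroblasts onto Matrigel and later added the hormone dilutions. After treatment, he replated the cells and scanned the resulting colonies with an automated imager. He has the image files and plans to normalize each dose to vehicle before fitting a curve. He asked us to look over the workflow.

The most important change is to take the fibroblasts out of the dispensed suspension. They can nearly double progenitor frequency without hormone, leaving estradiol little to add. A response that would otherwise be about twofold may become a shallow curve, and active doses may appear inactive. Neither precise imaging nor normalization restores the lost range.

For the rerun, assay the input's colony frequency first. Dispense 50,000 progenitors onto 50 µL of polymerized, growth factor-reduced, phenol red-free Matrigel in each well of a 96-well plate. At this density they generally persist unaided. Pilot survival before using fewer cells to accommodate more doses, or before using uncultured cells.

Allow seven days in phenol red-free mammary epithelial medium containing 100 µg/mL bovine pituitary extract. Follow with seven days of dosing without extract, keeping ethanol constant. Include vehicle, 10 nM estradiol, that dose plus 500 nM fulvestrant, and fulvestrant alone. Medium changes every two to three days are a sensible but unvalidated choice.

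Dissociate all wells, record viable yield, and replate identically on feeders. Fit the curve to colonies per epithelial cell plated. Separately, report absolute expansion as final frequency times recovered cells, divided by the product of input frequency and seeded cells. Vehicle far above input warns of background stimulation. Fulvestrant should erase the gain, and values below vehicle call for considering both viability and residual estrogen.

Reserve established gels for a signaling test. After 48 hours in phenol red-free medium with 5% charcoal-stripped serum, give estradiol or vehicle for 24 hours and measure PGR, GREB1, H19 and ESR1 together. Consider another harvest after seven treatment days. Although PGR induction is usual, a plate should not fail solely because PGR and TFF1 stay level.

Labs report mixed outcomes, and the sparse evidence does not fully separate feeders from density. He should test this by duplicating the series with 200,000 feeders per well and unchanged progenitor numbers.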